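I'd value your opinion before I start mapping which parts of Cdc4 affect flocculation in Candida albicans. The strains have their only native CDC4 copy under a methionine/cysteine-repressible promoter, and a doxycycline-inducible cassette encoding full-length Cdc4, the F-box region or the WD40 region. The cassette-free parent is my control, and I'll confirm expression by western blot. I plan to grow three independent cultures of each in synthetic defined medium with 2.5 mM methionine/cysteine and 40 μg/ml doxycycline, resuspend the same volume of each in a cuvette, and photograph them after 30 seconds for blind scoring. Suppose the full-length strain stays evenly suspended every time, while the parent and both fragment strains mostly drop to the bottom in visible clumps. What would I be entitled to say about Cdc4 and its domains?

Let's start with what can fall in 30 seconds. A 5 μm yeast cell sinks at roughly 1 to 2 μm per second, so it moves only about 0.05 mm. To fall a centimetre, we need a particle around 100 μm across or larger, containing hundreds to thousands of cells. Our timing therefore separates large aggregates from single cells very well.

Could unequal culture densities fool us, given that we load equal volumes? Doubling the density roughly doubles collisions, but it does not make nonadhesive cells stick, and we need a settling difference of a few hundredfold. The rescued strain would have to be very dilute to conceal clumping, whereas it is visibly suspended and probably grows at least as well as the others. Density is an unlikely explanation.

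We should also ask what holds the clumps together. Cdc4 depletion produces filaments, which can both adhere and tangle, so cell shape could account for much of the effect. That limits our claim about mechanism, but the aggregation is still real. Microscopy and a test of dispersal by EDTA would help characterise it.

With expression confirmed, we can say that induced full-length Cdc4 suppresses the flocculation seen when native CDC4 is repressed, and that neither the F-box region nor the WD40 region alone is sufficient at the levels expressed. This fits Cdc4 needing both to link substrates to the SCF ligase. Showing that each is individually required would take deletions from otherwise intact Cdc4, and we cannot yet say that Cdc4 controls flocculation independently of filamentation.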